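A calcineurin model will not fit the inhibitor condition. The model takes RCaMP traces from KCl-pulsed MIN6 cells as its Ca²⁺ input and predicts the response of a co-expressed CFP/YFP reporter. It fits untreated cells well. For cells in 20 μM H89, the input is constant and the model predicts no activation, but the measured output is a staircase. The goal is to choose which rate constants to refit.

Verify the input before changing any constants. RCaMP can remain flat under H89 while spikes continue, probably because its Kd of roughly 1 μM is far above their peaks. Refitting would force the enzyme parameters to compensate for missing Ca²⁺ events.

Prepare parallel cultures expressing RCaMP and the high-affinity indicator YC-Nano50 (Kd about 50 nM). Exclude the calcineurin reporter, which uses the same fluorophores. Reproduce the original pulse schedule with and without H89, adding the drug beforehand and to every wash. After background subtraction and baseline normalization, make sure both indicators track untreated pulses. Identify spikes as reversible, pulse-locked yellow/cyan increases larger than those from buffer alone.

If spikes appear under H89, give the model a pulsed input and note that it comes from parallel cells. Test a range of amplitudes, because YC-Nano50 saturates and buffers Ca²⁺, and uncalibrated traces do not establish spike size. If neither indicator responds, rule out resting saturation of YC-Nano50. Even then, the staircase is a reason to question the detection limit before fixing the input at a constant.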